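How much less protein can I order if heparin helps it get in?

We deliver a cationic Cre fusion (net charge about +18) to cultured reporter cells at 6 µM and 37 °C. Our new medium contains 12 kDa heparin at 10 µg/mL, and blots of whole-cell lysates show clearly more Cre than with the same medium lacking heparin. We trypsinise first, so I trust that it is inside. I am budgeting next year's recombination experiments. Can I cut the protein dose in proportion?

**Best answer**

Scaling the dose by total uptake is the usual shortcut, but it counts protein trapped in endosomes and assumes the gain survives dilution.

Your medium contains 10/12, or 0.83 µM, of chains, making about seven proteins per chain. Each holds only around three (55 charges divided by 18). Such an excess can produce big aggregates, which cells probably endocytose. Cut Cre to 1 µM and binding sites become the surplus, so the same medium could block entry.

Before ordering, titrate heparin at the Cre concentration you intend to use. Include zero, and span from well above three proteins per chain to below one. You need the series because labs see different responses, and even low doses can inhibit.

Check unspun mixtures by dynamic light scattering. Repeat any boosting dose at 4 °C against cold Cre alone, and try a fragment of about 20 sugars at 37 °C. Particles, inhibition in the cold and no boost with the fragment together point to aggregate endocytosis.

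Then base your budget on reporter recombination, which shows that Cre actually reached the nucleus.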